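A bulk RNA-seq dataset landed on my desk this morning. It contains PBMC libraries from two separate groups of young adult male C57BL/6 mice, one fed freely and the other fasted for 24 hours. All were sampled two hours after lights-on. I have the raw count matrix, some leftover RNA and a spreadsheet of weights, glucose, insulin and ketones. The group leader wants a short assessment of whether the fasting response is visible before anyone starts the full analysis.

I should base the assessment on decreases in Srebf1, Insig1 and Scd1. Insulin drops during a fast, and the SREBP-1 lipid synthesis pathway is turned down with it.

Scoring PPARα activation would be the natural shortcut, since it works in human PBMCs. At 24 hours in mouse PBMCs, though, I should expect no convincing increase in Cpt1a or Slc25a20 and a reduction in Plin2. Sequencing reads the same transcripts as qPCR, so that score could wrongly condemn this dataset. Why the species differ is unknown.

1. I will start with the spreadsheet. Fasted animals should have lost around 13% of their weight, with reduced glucose and insulin and β-hydroxybutyrate close to 1 mM.

2. I will ask whether the controls had food right up to sampling. Hungry controls would shrink the contrast I need.

3. I will inspect fed counts for my three genes. A transcript already near zero cannot show a measurable fall.

4. I will normalize the libraries and estimate log2(fasted/fed) for each gene, expecting three negative values. I will judge the groups as a whole, because individual baselines vary.

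5. I will check those directions by qPCR on some leftover RNA. The evidence behind this panel is thin and other labs have had mixed results, so I need to see that it holds in our animals and get my own effect sizes.

6. I will avoid padding the panel with untested liver markers. Lpcat1, Vav3 and Inpp5a rise in fasted liver but fall or stay flat in PBMCs.

7. If the physiology fits and the panel is down, I will clear the dataset, even with flat Cpt1a and lower Plin2. If the panel has not moved, I will revisit control feeding, sequencing depth and cell composition. Either way, my assessment will note that bulk counts can reflect shifting cell populations as well as regulation within cells.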